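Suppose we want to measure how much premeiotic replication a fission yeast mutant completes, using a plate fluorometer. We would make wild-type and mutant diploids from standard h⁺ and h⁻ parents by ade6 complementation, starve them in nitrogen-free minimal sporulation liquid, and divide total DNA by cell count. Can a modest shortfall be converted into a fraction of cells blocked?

The usual conversion assumes that every cell enters meiosis, yet even wild-type cultures can include cells that mate or fail to express both mating types, probably through mat1 instability.

Let a fraction f enter meiosis, and a fraction r of those replicate. If the rest remain at 2C, mean DNA is 2C × (1 + fr). Only the product is measurable, and fused pairs add further DNA per object.

To make entry more uniform and prevent mating, use nonswitching H1Δ17 parents with a different antibiotic marker linked to each mat1 allele. Select for both, and confirm entry microscopically before estimating r.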